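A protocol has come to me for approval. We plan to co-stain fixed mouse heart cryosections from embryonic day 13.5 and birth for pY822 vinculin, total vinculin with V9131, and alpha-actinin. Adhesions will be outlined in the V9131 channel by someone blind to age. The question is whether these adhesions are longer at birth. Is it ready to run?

A single monoclonal will draw the outlines for a protein that exists in several forms. Whatever form it fails to recognise will fall outside them, and that does happen in this tissue. V9131 misses the largely cytoplasmic pY822 puncta, possibly because their conformation hides its epitope. If we wanted the amount or location of phosphorylated vinculin, these outlines could cost us most of the signal.

For that omission to mislead, however, the missing pool has to contribute to the quantity reported. We are reporting the length of adhesions, which V9131 does label. Puncta elsewhere in the cytoplasm could be plentiful or scarce without moving either end of an adhesion.

I'll approve the plan as written. We'll outline adhesions on V9131, use the same settings at both ages, and compare mean lengths with each heart as one replicate.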